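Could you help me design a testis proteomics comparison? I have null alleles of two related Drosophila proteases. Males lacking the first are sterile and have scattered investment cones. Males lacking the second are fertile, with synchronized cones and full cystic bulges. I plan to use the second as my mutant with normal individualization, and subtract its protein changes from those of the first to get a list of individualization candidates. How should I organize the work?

Establish what the second null does before you subtract anything. A fly can breed and show synchronized cones and full bulges while roughly half its cysts fail to individualize. The working cysts provide sperm, and cone travel does not guarantee enclosure. If your line is like that, subtraction could discard your best candidates. There is too little evidence to say how likely this is, so test it as follows.

1. Decide now how close to wild type the line must be to serve as your reference.

2. Fix testes from several males, two to four days old, with matched controls, and examine cross-sections by transmission electron microscopy. This is the essential step.

3. Restrict scoring to mature cysts, which lie centrally and have differentiated mitochondrial derivatives, the major one dark. Immature cysts share cytoplasm anyway. Darkening begins early, so use the controls to estimate how many unfinished cysts slip through.

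4. Ask whether all 64 spermatids have their own membranes, each surrounding one axoneme and its derivatives. Axonemes pooled in common cytoplasm mark failure, often with swollen minor derivatives.

5. Record retained cytoplasm in a separate column, because a wrapped spermatid can still carry large fingers of it. If the mutant stains for active effector caspase, signal lingering behind the bulge supports poor clearance.

6. Calculate both defective fractions for each male, counting no cyst twice. Finding no failures among n cysts still allows a rate of about 3/n at 95% confidence, or 10% for 30, and clustering makes that optimistic.

7. Examine mitochondrial differentiation and axonemal tubulin polyglycylation in both nulls. If either is abnormal, your candidates may reflect an earlier problem.

If both scores fall within your margin, proceed with the subtraction. If the line proves partly defective, compare each null with wild type and keep the shared changes. A double mutant could then test whether the proteases overlap in function.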